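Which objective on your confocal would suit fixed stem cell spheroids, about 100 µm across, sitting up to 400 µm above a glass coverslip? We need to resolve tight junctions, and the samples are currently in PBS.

I'd use a long working distance 40x water immersion objective, around NA 1.1, if one is fitted. Water matches PBS, and you need at least 500 µm of working distance to reach the tops of your highest spheroids. These lenses typically offer about 600 µm, but check, because many 40x/1.2 and 63x lenses stop below 300 µm.

A coverslip-corrected 25x water lens of about NA 1.0 is a good alternative with a wider field. A dry 20x is fine for finding spheroids, but avoid oil at this depth in PBS.

1. Use a #1.5 coverslip and adjust the correction collar for the brightest signal at your imaging depth.
2. Start with a 1 Airy unit pinhole, 100 nm pixels and 0.4 µm z steps.
3. Increase laser power gradually with depth, keeping settings consistent between samples.

You should see ZO-1 as crisp lines around cells, although individual junction strands are beyond confocal resolution.

Expect scattering to dim the signal beyond roughly 50 µm into each spheroid. If you need the centres, clear them and use an objective matched to the clearing medium. If the spheroids are free to move, let them settle onto poly-L-lysine coated glass, which steadies them and brings their lower halves within reach of a 63x water lens.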